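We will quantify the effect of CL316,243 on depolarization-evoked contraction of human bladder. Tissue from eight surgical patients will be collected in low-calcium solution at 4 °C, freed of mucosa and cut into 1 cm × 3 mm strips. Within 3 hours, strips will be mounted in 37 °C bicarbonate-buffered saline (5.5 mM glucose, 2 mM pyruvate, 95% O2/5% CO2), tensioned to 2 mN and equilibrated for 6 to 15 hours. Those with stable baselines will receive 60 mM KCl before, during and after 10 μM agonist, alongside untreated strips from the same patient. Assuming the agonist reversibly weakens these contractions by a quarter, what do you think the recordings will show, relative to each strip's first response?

Let's follow what touches the strip. Cold, low-calcium solution quiets the muscle and disturbs its ion gradients, but these recover in warm saline. Removing the mucosa removes its mediators and a diffusion barrier, while glucose, pyruvate and gassed bicarbonate maintain energy supply and pH. The light preload affects absolute force, which cancels in our ratios.

Could 6 to 15 warm hours change contractility? They could, but we divide by each strip's own first response, recorded after that wait. Only drift between challenges matters, and to mask or mimic our effect it would need to approach 25% over that much shorter interval. That is unlikely in stable strips, the untreated partners would reveal it, and rundown would not reverse on washout.

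What else does KCl do? It can release transmitter from nerve endings and, if simply added, raises osmolarity. Both effects accompany every challenge in both sets of strips, so neither should selectively depress the middle response.

We should therefore record about 100% before the agonist, 75% during it and close to 100% after adequate washout. Untreated strips should stay near 100% throughout, with any modest drift shared by the treated strips.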